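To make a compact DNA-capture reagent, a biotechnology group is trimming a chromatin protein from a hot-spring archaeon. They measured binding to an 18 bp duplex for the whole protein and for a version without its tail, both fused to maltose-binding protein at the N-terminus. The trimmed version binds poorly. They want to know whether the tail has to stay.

Each measured KD equals the untagged KD multiplied by a tag factor. Therefore, with R = KD(trimmed)/KD(whole):

R(tagged) = R(untagged) × factor(trimmed)/factor(whole).

Identical tags need not give identical factors. A fusion partner may cover a backup DNA contact that matters only once the tail is gone, making the tail look indispensable.

Cleave and remove the partner, or move it to the other end of both proteins. Measure both arrangements on 20, 40 and 60 bp DNA, since short probes can miss contacts. If R(tagged)/R(untagged) departs from one beyond replicate error, the factors did not cancel. Decide from the untagged values.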